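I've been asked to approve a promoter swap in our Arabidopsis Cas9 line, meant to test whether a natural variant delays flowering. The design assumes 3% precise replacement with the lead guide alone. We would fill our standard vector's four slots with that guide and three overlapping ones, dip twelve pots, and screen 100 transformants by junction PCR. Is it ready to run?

Filling every slot means choosing the strongest setting without trying a milder one. Processes that build something exact often do worse when pushed, because disorderly routes gain on the orderly one. I remember that in tooth enamel regrowth, a very concentrated mineral solution lays down jumbled crystals even on a coating able to align them, probably because spontaneous precipitation takes over. Mineral appears, but proper repair doesn't.

Here the push comes from guides, and I could likewise get signs of insertion with few correct replacements. I can't carry the 3% over to four cassettes. If it fell to 0.5%, our 100 plants would more likely than not contain no precise event, and we might measure flowering in plants with faulty alleles.

So it isn't ready. Adding cassettes to an efficient guide may buy no cutting and can cost most of the precise yield, for unproven reasons, while the junction-positive rate barely moves. I'll ask for one cassette of the lead guide, for which 100 plants give about a 95% chance of success. Every candidate must show the correct full-length allele with primers outside both arms. Since not every lab sees this loss, I'll also dip spare pots with the four-guide version and compare precise counts before we use it routinely.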